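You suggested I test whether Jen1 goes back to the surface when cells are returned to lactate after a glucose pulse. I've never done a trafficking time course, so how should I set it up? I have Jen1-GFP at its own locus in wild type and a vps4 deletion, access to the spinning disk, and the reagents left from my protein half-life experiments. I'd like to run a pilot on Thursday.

Run a lactate, glucose, lactate time course, treating Thursday as a test of timing. Lactate switches JEN1 back on, so a returning rim could be new protein. Your half-life reagents presumably include cycloheximide, but use it only in a parallel tube. It can block recycling of the permease Fur4 even in an ESCRT mutant, and might do the same to Jen1.

- Start precultures on Wednesday. On Thursday, wash log-phase cells into synthetic medium with 0.5% lactate, pH 5, for about four hours at 30°C, and confirm rims in both strains.
- Add 2% glucose and look every 10 minutes. Stop once rims have mostly gone, probably within 30 minutes, because protein inside the vacuole can't return.
- Wash twice in warm lactate medium and split into lactate, lactate plus 100 µg/mL cycloheximide, and glucose.
- Image fresh aliquots at 0, 15, 30 and 60 minutes, mounted in their own medium. Keep exposures fixed, score about 100 cells each, and stagger the strains by seven minutes or so.

Expect vacuolar signal in wild type and spots beside the vacuole in vps4. Rims returning with cycloheximide as the spots dim would support recycling. Recovery only without the drug could be either new protein or recycling that the drug blocks, so don't conclude that Jen1 can't recycle. In that case, move to Tet-off or GAL-driven Jen1-GFP, shut off expression before internalization, and repeat without cycloheximide.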